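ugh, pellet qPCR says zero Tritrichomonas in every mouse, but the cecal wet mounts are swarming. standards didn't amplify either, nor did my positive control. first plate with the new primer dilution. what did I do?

Most likely the new primer dilution is wrong. With the standards and positive control dead too, the assay failed, so those zeros say nothing about your mice.

- The primers may be too dilute, or one may be missing, for instance if forward went in twice. Remake both at 10 µM (10 µL of 100 µM stock plus 90 µL of nuclease-free water) and use about 400 nM each, or 0.8 µL per 20 µL reaction. If the stocks are new too, check that you added 10 µL per nmol.
- The run settings may be wrong. Check the dye channel, plate-read step and cycling program, and look at the raw traces, since a wrong dye or ROX setting can sometimes be fixed by reanalysis.
- The master mix may be bad or left out. Almost no baseline fluorescence suggests it never went in.

Before repeating the plate, run your positive control and a water blank with the suspect dilution, a fresh dilution and the old one if any remains. Include another primer pair and template that you trust. If only the suspect dilution fails, toss it. If everything fails, change the mix and recheck the program. If only the unrelated assay works, try fresh control DNA, then reorder the primers.

Keep your pellet DNA, which is probably fine.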